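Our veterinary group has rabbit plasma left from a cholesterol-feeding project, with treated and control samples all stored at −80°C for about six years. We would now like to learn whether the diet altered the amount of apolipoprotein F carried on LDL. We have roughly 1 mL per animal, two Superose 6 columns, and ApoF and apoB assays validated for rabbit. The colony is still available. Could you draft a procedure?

Measure the full ApoF profile, and estimate the LDL-bound amount by adding any storage-derived peak near 96 kDa to the LDL peak. In human plasma, ApoF drifts off LDL at −80°C until very little remains, while the 470 kDa HDL-associated pool seems to hold steady. Testing LDL alone could thus erase a real diet effect. The evidence is limited and may not transfer to rabbits, so begin with a control.

1. Take fresh rabbit plasma, ideally from both diets, through the steps below. It should lack the 96 kDa peak. If that peak is already present, you cannot assign it all to LDL. A quick freeze-thaw test is uninformative because the shift takes months.
2. Thaw the archived samples, measure lipids, and reserve some plasma for total ApoF. Then filter at 0.45 µm, which can remove up to half the triglyceride.
3. Connect the columns in series, load 250–500 µL, and collect 1 mL fractions.
4. Identify LDL by cholesterol and the 96 kDa position with size standards. Measure ApoF in every tube, starting before LDL and finishing beyond albumin.
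5. Divide the ApoF profile at its low points. Within each peak, multiply each concentration by its fraction volume and add the products.
6. Calculate **original LDL-bound ApoF = LDL-peak ApoF + 96 kDa-peak ApoF**, excluding the HDL-associated peak. Divide by the loaded volume for a plasma concentration.
7. For a per-particle value, divide the summed ApoF in moles by the moles of apoB across the whole LDL peak.
8. Compare all three peaks together with the reserved plasma. Losses should be below about 10%.

Compare groups of equal storage age, and describe the values as reconstructions that may not be exact for individual animals. Do not substitute a fixed multiplier for the late fractions, because the rate of release is too poorly known.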